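A kink that shifts a wall by under a millimetre can lower the wave in a simulated shaking flask by a centimetre. It lies where the rounded base joins the cone, and probably upsets the liquid sweeping across it. Smooth that join and most of the error goes.

Now take fruit flies. Lower their ceiling from three millimetres to two and they still walk, but along different paths. Females change more, probably because they're bigger, so the lid can manufacture a sex difference. In both cases, motion responds out of all proportion to a small change in its surroundings.

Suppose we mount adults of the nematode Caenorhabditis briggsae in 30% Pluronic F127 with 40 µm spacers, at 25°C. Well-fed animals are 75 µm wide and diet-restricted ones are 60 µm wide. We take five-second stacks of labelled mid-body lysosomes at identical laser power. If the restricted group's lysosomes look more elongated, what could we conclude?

Again we have a boundary that nobody has questioned. Our coverslip is the flies' ceiling, and our diets, like their sexes, give different body sizes. The thinner worms are gripped less, so I'd suspect that they slide further, smearing round organelles into tubes. We couldn't yet credit the diet.

The flies need more room, but our worms probably need less. Adult C. elegans can move about 24 µm in five seconds with 40 µm spacers. With 30 µm spacers, flattening them to half their diameter or just under, that becomes 1–2 µm, and they tolerate ten minutes well. Labs disagree somewhat, and we're extrapolating to another species. So try beads 0.4–0.5 times each group's width, track a landmark every five seconds, and compare lysosomes only once both groups are equally still.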